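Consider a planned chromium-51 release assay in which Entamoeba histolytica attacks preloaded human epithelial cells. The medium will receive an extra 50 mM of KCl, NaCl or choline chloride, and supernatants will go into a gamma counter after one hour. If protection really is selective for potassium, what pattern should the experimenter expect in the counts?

Release caused by amoebae cannot fall below zero, so protective treatments converge as they approach complete protection. This matters because NaCl and choline chloride can themselves block most amoebic killing. The cause is unknown, and the argument does not depend on it.

Start by converting counts to killing, L = (E − S)/(M − S). Here E is release with amoebae, S is release without them, and M is release with detergent, all at the same salt dose. Inspect S and M for toxicity or interference. Then define R = 100 × L/L₀, where L₀ is killing with no addition. Without L₀, a control's own protection is invisible.

Describe each salt with an empirical curve:

R(c) = 100/[1 + (c/H)ⁿ]

The added concentration is c, the half-inhibitory concentration is H, and n sets the steepness. NaCl can be about threefold less potent than KCl, so let their midpoints be 3h and h. Purely for illustration, take n = 2. At c = 9h, the formula leaves 10% killing with NaCl and about 1% with KCl, a gap easily lost in scatter. At a quarter of that dose, it leaves 64% and about 16%. The potency ratio is unchanged, but now it shows.

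Thus similarly low counts at 50 mM are compatible with real selectivity, and the quantity to compare is H. The procedure follows.

1. Test each salt at 50 and 12.5 mM against no addition.
2. If a control protects, titrate all three from a few millimolar to 50 mM, adding them just before the amoebae.
3. Include potassium sulfate to distinguish potassium from chloride. It supplies two potassium ions, so halve the molarities and plot by potassium concentration.
4. Fit H and its confidence interval for each salt, verifying that the curves follow the measurements.

Conclude that protection is selective only if the potassium salts have similar H values and the controls have clearly larger ones.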